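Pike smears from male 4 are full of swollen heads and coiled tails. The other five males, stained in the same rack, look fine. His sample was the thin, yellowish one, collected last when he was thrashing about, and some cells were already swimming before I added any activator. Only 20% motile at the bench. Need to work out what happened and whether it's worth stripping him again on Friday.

My best bet is urine contamination during stripping. It would explain the thin, yellow sample, and because urine is hypotonic, it would activate the sperm early, swell the heads and coil the tails. Water running off him as he thrashed could have done the same. A nearly spent male is less likely, and five good smears clear the stain.

He's worth stripping again on Friday. I'll do him first, sedated if permitted, dry the vent and belly, and press gently to empty the bladder before blotting again. Then I'll discard the first drop and collect small fractions in separate dry tubes on ice, using a fine catheter if urine keeps coming. Putting part straight into chilled immobilising solution will limit any damage.

The quickest check is a drop without activator. Clean milt should be white and still, then swim vigorously when activated. If any of today's sample is left, I can compare its osmolality with a good male's, as a much lower reading would confirm dilution.

I'll exclude today's sample and keep it out of any pool. If Friday's is clean and still but remains abnormal, the problem is probably the male himself, and I'll rely on the other five. If I need his genetics and can't get clean milt, testicular sperm is the fallback, though that means killing him.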